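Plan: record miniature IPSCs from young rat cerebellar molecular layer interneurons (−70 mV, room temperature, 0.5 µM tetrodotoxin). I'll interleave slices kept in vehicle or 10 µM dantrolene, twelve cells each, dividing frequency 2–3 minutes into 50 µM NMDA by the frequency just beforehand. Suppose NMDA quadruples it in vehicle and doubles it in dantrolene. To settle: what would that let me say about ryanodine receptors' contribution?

Could dantrolene's own effect on minis explain the smaller ratio? Each cell is its own reference, so proportional changes in baseline rate or event detection cancel, and these cells' minis are mostly well above threshold. For an unchanged NMDA-evoked increment to appear as only a doubling, baseline frequency would have to triple. Blocking store release should, if anything, lower it, and the pre-NMDA records supply those rates anyway.

The rise above baseline falls from 300% to 100%. Provided that difference is clear across cells, it supports ryanodine receptor calcium release amplifying NMDA's effect on GABA release, with roughly two-thirds of the increase being dantrolene-sensitive and one-third persisting in the drug.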